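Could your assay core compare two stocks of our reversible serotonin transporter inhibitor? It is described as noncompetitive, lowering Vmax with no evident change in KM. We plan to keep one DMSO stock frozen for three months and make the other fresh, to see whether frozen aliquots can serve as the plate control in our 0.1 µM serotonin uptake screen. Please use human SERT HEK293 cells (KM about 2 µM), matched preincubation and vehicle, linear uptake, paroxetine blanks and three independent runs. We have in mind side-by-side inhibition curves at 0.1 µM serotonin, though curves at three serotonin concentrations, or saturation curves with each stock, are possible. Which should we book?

What could change during three months in the freezer is the concentration of active inhibitor, through degradation, precipitation or water uptake by the DMSO. Any such loss would appear as a higher apparent IC50 relative to the fresh stock. Full inhibition curves measure that shift directly, and they avoid the weakness of a single high dose, at which even a substantially weakened stock might still block all uptake.

At 0.1 µM, serotonin is at one twentieth of KM, so uptake is approximately proportional to Vmax divided by KM. An inhibitor that lowers Vmax without changing KM reduces uptake by the same fraction there as at saturation, so the low substrate concentration hides nothing. The noncompetitive description could be imperfect, since slow dissociation or binding to a particular transporter conformation can produce similar kinetics. But both stocks contain the same compound and receive the same preincubation, so this would affect them equally. Three serotonin concentrations or saturation curves would mostly provide information about mechanism, which your decision does not require. An active breakdown product could conceal some chemical loss, but you need equivalent performance as a plate control, and you are testing that at the screen's own substrate concentration.

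The main sources of a misleading comparison are already covered. Linear uptake guards against substrate depletion, paroxetine blanks remove uptake unrelated to SERT, and matched vehicle accounts for DMSO. Running the stocks together largely cancels daily differences in cell number and expression, while three independent runs should reveal a potency shift large enough to matter for a control.

Book the side-by-side inhibition curves at 0.1 µM serotonin, with the frozen-to-fresh IC50 ratio and maximal inhibition as the readouts.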